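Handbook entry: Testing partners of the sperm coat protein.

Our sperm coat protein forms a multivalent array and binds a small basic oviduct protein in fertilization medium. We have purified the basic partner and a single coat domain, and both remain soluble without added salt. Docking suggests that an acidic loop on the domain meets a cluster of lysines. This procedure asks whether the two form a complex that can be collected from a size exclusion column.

1. Dialyze, mix and run both proteins in 20 mM HEPES, 5 mM NaCl, pH 7.2. The customary 50 mM can screen a lone charged contact, and even 10 mM may largely break it, despite binding in medium.
2. Let unbound basic protein adsorb, because preserving the complex matters more. Score co-elution on gels against single-protein runs, since a missing peak is no proof.
3. Repeat at 10 and 20 mM, because the starting value is only provisional.
4. Verify by native mass spectrometry in 5 mM ammonium acetate, because columns can mislead at such low salt.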